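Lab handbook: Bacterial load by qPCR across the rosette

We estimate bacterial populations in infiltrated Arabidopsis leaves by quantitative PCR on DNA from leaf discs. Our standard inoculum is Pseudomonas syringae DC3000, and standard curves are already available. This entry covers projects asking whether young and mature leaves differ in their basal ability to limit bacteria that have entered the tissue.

1. Prepare an existing coronatine-deficient (cor−) strain as well as its wild-type parent, and treat cor− as the primary comparison. This choice matters most. The wild type can reach equal loads in leaves of unequal resistance, probably because coronatine dampens salicylic acid (SA) defenses. Neither bypassing stomata nor using qPCR removes that effect.

2. Take both ages from the same short-day plants, five to seven weeks old, beyond leaf ten. This avoids mixing juvenile and adult leaves.

3. Choose young leaves still dividing over more than half their area, as established with a cyclin B1 reporter, because merely expanding leaves are intermediate. Mature leaves must be full-sized without senescence.

4. Syringe-infiltrate each strain at OD600 0.0002 in 10 mM MgCl₂. Confirm matching day-zero loads by plating, so that later differences reflect growth.

5. At 48 hours, harvest eight samples per age and strain, each containing four discs from separate leaves. Run three independent experiments, adjusting replication after a pilot. Plate a subset, since qPCR also detects dead cells.

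6. Express loads per cm², because plant DNA content changes with development. For each strain, calculate D as young minus mature mean log₁₀ load, with a confidence interval, and test the age × strain interaction.

7. Read the strains together. Positive D for cor− with near-zero D for wild type indicates extra mature resistance that the wild type overcomes. Wild-type loads alone answer only questions about susceptibility to that strain.

8. For independent support, measure PR1 expression 24 hours after spraying water or 50 µM benzothiadiazole, an SA analogue. Mature leaves should respond more strongly.

9. Word conclusions cautiously. SA suppression is unproven as the explanation, and the age difference need not depend on NPR1. Laboratories disagree on the pattern, so use the pilot to check it in our chambers.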